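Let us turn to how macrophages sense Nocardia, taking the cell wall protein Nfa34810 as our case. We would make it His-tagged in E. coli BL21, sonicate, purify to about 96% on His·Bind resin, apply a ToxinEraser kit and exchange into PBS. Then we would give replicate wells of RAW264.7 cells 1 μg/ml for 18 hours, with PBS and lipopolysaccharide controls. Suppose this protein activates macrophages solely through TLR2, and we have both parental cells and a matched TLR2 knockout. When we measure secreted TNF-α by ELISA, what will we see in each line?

TLR2 signals through MyD88 and NF-κB to induce TNF-α, so deleting it removes the protein's only route to a response. Lipopolysaccharide acts through TLR4, which both lines retain. Since we made the protein in E. coli, we should ask whether leftover endotoxin could stimulate the knockout and blur the difference.

Purity of 96% tells us little about endotoxin, but we have also included a dedicated removal step, and our dose is low. If roughly 1–10 endotoxin units remained per milligram of protein, 1 μg/ml would deliver about 0.1–1 pg/ml of lipopolysaccharide. Substantial TNF-α secretion generally takes something nearer 100 pg/ml or more. Removal would therefore have to fail badly for carryover to rival the protein's effect, and we have no reason to expect that here.

We will see TNF-α rise well above the PBS baseline in parental cells given Nfa34810, while it stays at or near baseline in the TLR2 knockout. Both lines will respond strongly to the lipopolysaccharide control, confirming that the knockout can still make the cytokine.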